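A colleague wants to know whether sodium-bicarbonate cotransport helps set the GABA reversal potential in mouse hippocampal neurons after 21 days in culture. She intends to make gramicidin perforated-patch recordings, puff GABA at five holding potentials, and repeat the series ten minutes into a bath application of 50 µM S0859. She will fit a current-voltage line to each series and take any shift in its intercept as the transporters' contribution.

A reversal potential is estimated from currents through open GABA-A receptors. In mature hippocampal cultures, 50 µM S0859 blocks these postsynaptic responses within minutes, so her second fit would rest on whatever current remains. Its intercept could not be credited to transport.

A lower dose would need its own test, comparing GABA-A agonist responses before and during exposure. Those responses would have to hold, and independent evidence would have to agree. My recommendation is to abandon this drug protocol and measure reversal potentials in neurons lacking the cotransporter NBCe1 alongside wild-type littermate controls.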